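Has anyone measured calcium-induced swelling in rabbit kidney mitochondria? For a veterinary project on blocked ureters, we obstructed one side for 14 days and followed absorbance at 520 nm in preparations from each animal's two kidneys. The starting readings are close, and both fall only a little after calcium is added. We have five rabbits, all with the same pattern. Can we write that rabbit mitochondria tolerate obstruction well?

Those traces would also fit two preparations that were both already swollen. In mice, a fortnight of obstruction can impair mitochondria in the opposite kidney too, and comparing sides cancels shared damage. Whether rabbits behave likewise needs its own test. Run new obstructed animals alongside sham-operated ones, preparing everything together at identical protein concentration. Compare each kidney with sham, giving confidence intervals for starting absorbance and for (initial − final)/initial. Until then, write only that no difference between kidneys was detected, which could mean that neither or both were affected.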